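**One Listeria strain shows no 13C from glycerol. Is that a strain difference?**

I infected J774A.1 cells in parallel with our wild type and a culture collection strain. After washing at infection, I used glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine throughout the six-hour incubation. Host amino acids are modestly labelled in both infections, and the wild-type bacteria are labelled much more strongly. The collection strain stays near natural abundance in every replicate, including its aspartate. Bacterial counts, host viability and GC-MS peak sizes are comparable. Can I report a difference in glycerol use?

**Best answer**

A hasty verdict of "false negative" would throw away a result that your controls support. That failure arises when glucose is present alongside labelled glycerol. In these macrophages, even 2.5 mM can suppress labelling, possibly by keeping the tracer out of the host. The warning sign is that host and bacterial amino acids are blank together.

Your labelling medium had no glucose, and the host became labelled in both infections. The wild type also shows that tracer could reach intracellular bacteria. You can make the ordinary comparison with the data you have.

Correct for natural abundance, then report each amino acid's percentage 13C excess as 100 × Σ(i × fᵢ)/n. Here n is its carbon count and fᵢ is the share of molecules with i labelled carbons. Show the variation between replicates and highlight aspartate, which Listeria synthesises itself.

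It is fair to conclude that the collection strain incorporates much less of the supplied glycerol under these conditions. The measurement does not identify the reason or quantify glycerol use in glucose-fed hosts.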